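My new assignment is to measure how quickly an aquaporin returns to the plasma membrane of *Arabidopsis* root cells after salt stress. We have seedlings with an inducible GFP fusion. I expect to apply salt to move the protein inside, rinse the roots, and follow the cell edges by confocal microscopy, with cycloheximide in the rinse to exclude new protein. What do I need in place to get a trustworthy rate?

Above all, I need to test my assumption that the inhibitor leaves recycling alone. In starved and refed *vps37Δ* yeast, plasmid-expressed Fur4-GFP makes no detectable return in 0.1 mg/ml cycloheximide, though it comes back without it. I can't tell from that what a root will do.

So I'll withdraw the inducer, let synthesis subside, and internalize the aquaporin in a line that recycles it. I also need a non-recycling line to expose leftover production. Then I'll divide the recycling seedlings between rinses with and without the drug and image for an hour. If nothing returns in either, the test is uninformative and I'll change the line or conditions.

Why does the drug stop Fur4 from coming back? The cause simply isn't known, so I have no mechanism from which to argue that my aquaporin is safe.

I'll run the comparison first. Equal recovery will let me keep cycloheximide for the chase, and return only in the plain rinse will mean that I leave it out.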